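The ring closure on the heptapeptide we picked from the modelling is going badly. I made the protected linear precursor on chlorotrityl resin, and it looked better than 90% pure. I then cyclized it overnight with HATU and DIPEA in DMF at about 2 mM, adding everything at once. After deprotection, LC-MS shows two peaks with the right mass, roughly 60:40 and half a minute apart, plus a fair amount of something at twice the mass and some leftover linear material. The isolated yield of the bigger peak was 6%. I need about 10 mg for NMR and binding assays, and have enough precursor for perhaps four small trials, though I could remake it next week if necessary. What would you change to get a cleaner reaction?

I'd change both the addition and the coupling conditions. The twin peaks are probably C-terminal epimers, and the double mass is most likely cyclodimer.

First, reinject each isolated peak. If each regenerates both, they are conformers and can be pooled. Otherwise, use Marfey's analysis, because the bigger peak could be the wrong epimer.

1. Try adding the precursor and HATU (1.5 equivalents) from separate syringes over four to six hours into DMF containing HOAt and collidine (3 equivalents each), finishing at 0.5 mM. Slow addition suppresses dimer, and the weaker base limits epimerization.

2. Repeat with PyAOP, which cannot cap the amine as HATU can (look for linear material at plus 98).

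3. Try DEPBT and DIPEA (2 equivalents each) at 0.5 mM for one to three days. It is slow but usually epimerizes little.

4. Save the last portion to repeat the winner.

If none is clean, remake the precursor with a different ring junction, which is often the strongest fix. Put glycine or proline at the C-terminus if available, and avoid N-methyl or beta-branched residues at the junction. Cleave with 20% HFIP in DCM, since residual acetic acid can cap the amine. At a 20% yield, 10 mg needs roughly 65 µmol, so make at least 0.15 mmol.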